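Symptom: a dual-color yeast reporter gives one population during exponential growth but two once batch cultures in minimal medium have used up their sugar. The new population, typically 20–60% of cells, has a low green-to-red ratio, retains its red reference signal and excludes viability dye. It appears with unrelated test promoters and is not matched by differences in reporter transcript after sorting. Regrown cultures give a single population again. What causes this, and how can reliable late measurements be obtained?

The likeliest cause is quenching of the green protein by cytosolic acidification. Without sugar, yeast have less ATP for pumping out protons, and cytosolic pH falls toward that of the spent minimal medium, which is often very acidic. EGFP has a pKa near 6 and dims substantially, whereas reds such as mCherry are much more tolerant. Even mNeonGreen dims while mScarlet-I stays bright, despite their similar commonly quoted pKa values. Only some cells acidify strongly, giving two populations with intact membranes and similar transcript levels, regardless of promoter.

The quickest test is to resuspend a late sample in pH 7 buffer with 2% glucose and read it over 5 to 15 minutes, with 100 µg/mL cycloheximide to block new synthesis. Rapid merging of the peaks shows that the green protein was there all along. To confirm that pH is responsible, equilibrate cells in pH 7.5 buffer with a protonophore such as 2 mM 2,4-dinitrophenol, which should also restore green. Exponential cells treated the same way at pH 5.5 should mimic the dim population.

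For reliable late measurements in live cells, drop the red reference, put mScarlet-I behind the test promoter, and divide red height by forward-scatter height (FSC-H) for each unbudded singlet. Simply swapping colors makes acidic cells read falsely high. Size only approximates general expression, so check that a separate constitutive mScarlet-I strain tracks FSC-H and gives one red/FSC-H peak in spent cultures. Revalidate the new reporter with a known stimulus.

With your existing strains, use the shortest glucose recovery that gives a stable ratio, and apply it identically to every sample, including exponential controls. PBS alone may not restore internal pH promptly. If samples must wait, fix in 2% formaldehyde for about 15 minutes, wash, and read at pH 7.5, checking that both colors survive and the peaks merge. Avoid gating out the dim cells, since that selects for a particular physiological state.

Buffering the medium to about pH 6.5 with 100 mM MES should reduce the problem, although it also changes starvation physiology. If you need two colors, consider an acid-tolerant green such as Gamillus, or mTurquoise2 if you have suitable excitation, and validate it in spent cultures with both colors driven by constitutive promoters.

If neutralizing the cells does not restore green, the next candidate is selective protein degradation, especially if the reporter carries a degron. Immunoblot the sorted populations for both proteins, and if green is depleted, switch to a stable version or measure transcripts for late time points.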